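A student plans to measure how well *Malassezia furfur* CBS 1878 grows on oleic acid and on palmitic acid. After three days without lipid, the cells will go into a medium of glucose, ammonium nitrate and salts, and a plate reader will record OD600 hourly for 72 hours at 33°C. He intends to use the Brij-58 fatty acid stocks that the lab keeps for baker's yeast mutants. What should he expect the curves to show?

Each curve records the response to a fatty acid and its carrier together. A flat curve therefore cannot be assigned to the acid alone. Under these conditions, this strain can fail to grow in Brij-58 on acids it can use. The evidence is firmest for oleic acid and thin for palmitic acid, and the cause is unknown.

It follows that he needs a carrier that permits growth without sustaining it alone. Tergitol NP-40 at 1% does both. A warmed, filtered stock of 10 mM acid in 10% Tergitol, diluted tenfold, gives the required 1 mM.

Next, the supplement can scatter light, so each reading needs its own cell-free blank. Finally, carried-over lipid may allow some growth, which a carrier-only culture measures. The growth attributable to the acid is therefore:

G = (OD of culture with acid and carrier − its blank) − (OD of carrier-only culture − its blank).

Palmitic acid partly aggregates and blanks correct this imperfectly, so a positive G needs confirmation under the microscope. He should make new stocks in Tergitol and expect both acids to give growth above the carrier-only control.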